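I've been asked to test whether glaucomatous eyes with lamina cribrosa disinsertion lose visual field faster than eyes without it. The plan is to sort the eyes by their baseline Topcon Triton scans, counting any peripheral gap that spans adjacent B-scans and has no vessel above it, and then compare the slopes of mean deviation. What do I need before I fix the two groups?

First I need every candidate gap checked on polarization-independent imaging. Conventional OCT occasionally misses returning light because of its polarization, leaving a dark band beside the lamina across several B-scans. That would put intact insertions in my disinsertion group.

I'll get polarization-diversity scans, balance the two reference powers, and find each gap in |E1 + E2|², which mimics the Triton image. Then I'll inspect that spot in |E1|² + |E2|². Only gaps that stay dark will count. Untested eyes will form a separate group, reported as suspected disinsertion with birefringence artifact not excluded.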